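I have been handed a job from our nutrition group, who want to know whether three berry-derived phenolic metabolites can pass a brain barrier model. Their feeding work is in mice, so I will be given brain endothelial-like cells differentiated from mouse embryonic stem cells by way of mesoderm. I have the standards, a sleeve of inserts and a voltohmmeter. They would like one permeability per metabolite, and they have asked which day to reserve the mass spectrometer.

The booking depends on when the barrier closes. I might have allowed 48 hours, as for many human stem-cell models, but these cells tighten over roughly a week. Earlier dosing could let all three metabolites leak through and look equally permeable. I will pencil in transport for day 7 or 8, with the spectrometer afterwards.

1. I will coat 12-well PET inserts with 1 µm pores using 80 µg/mL collagen IV and 20 µg/mL fibronectin, keeping some cell-free. Laminin-511 is tempting because brain endothelium makes it, but I would expect less than half the resistance.
2. On day 0, I will seed strained cells at 1 × 10⁶/cm² in mouse brain endothelial medium with 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid.
3. The lower chamber gets equal parts endothelial and astrocyte-conditioned media, with bFGF, retinoic acid and 1.4 µM hydrocortisone, plus 10 µM Y-27632 at seeding.
4. I will feed daily, including the weekend, and always include retinoic acid, since the barrier stays weak without it.
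5. I will log (resistance − blank resistance) × area each day. Low values on days 2–3 are no reason to discard anything.
6. When the curve levels off within days 5–10, I will dose inserts reading at least 300 Ω·cm², including a non-transported control of similar size. That cutoff comes from antibody work, so I must verify it for small molecules. Fluorescein Pe should be around 2 × 10⁻⁵ cm/min.
7. From receiver accumulation rate, area and donor concentration, I will calculate Papp = (dQ/dt)/(A × C₀), followed by 1/Pe = 1/Papp − 1/Pblank.

The guidance comes from one line in one laboratory, so I will first run a resistance time course on ours, trying laminin-211 alongside. I will also tell the group that these cells are partly epithelial in character and that the ranking needs checking in animals.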